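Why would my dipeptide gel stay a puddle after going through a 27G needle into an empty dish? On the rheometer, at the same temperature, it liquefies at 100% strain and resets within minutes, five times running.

Most likely the needle does far more damage than your rheometer test. A 27G bore is about 0.2 mm, so even 1 mL per minute gives a wall shear rate near 20,000 per second. Oscillating at 100% strain and 1 Hz peaks at about 6 per second. That can push G″ above G′ simply by separating clusters of fibres, which reconnect quickly, whereas the needle can tear apart the clusters and fibres themselves.

Two other causes are worth checking. The needle may be filtering the gel, passing liquid while peptide stays in the barrel. Alternatively, the gel may be slipping on the rheometer plate, so that it appears to break and heal while remaining largely intact.

You can separate these in an afternoon:

- Extrude at the same flow rate through the bare syringe, a 21G and the 27G into capped vials, and invert after ten minutes, an hour and overnight. Worsening recovery with narrower bores points to the needle. Failure without one suggests damage during loading or poor gelation in the syringe.
- Watch for rising plunger force, watery first drops and a stiff plug left behind. These indicate filtering, which you can confirm by comparing the peptide's UV absorbance in dissolved samples of puddle and original gel.
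- Repeat the step strain with roughened plates or a different gap. A substantial change suggests slip.
- Run a fresh loading at about 700% strain with the same timings. Much poorer recovery than at 100%, without slip or a damaged edge, points to shear damage. Good recovery doesn't rule it out, as the needle is harsher still.

For your next attempt, form the gel directly in the syringe and inject slowly, around 0.1 mL per minute, through the shortest, widest needle you can accept. If the gauge is fixed, a thin-wall 27G helps. For shear damage, try about one and a half times the peptide concentration. For filtering, aim for a finer, more uniform network, for example by using glucono-delta-lactone if yours is acid triggered. If it still puddles, inject just after triggering so that it sets afterwards.

From here on, judge recovery by injecting straight onto the rheometer plate and following G′ at low strain under a cover.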